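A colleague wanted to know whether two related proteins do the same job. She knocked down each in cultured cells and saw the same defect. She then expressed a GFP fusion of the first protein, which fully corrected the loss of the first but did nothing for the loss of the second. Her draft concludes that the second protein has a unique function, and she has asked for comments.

The conclusion needs one more experiment. GFP can leave a protein enough activity for its own job but too little for its relative's, even in the same assay, so full self-rescue does not validate the failure. She should repeat both rescues with the first protein untagged and knockdown-resistant, run the fusion alongside, and compare expression by immunoblot. If the untagged protein corrects both defects, it can substitute at that level. She has evidence for a unique function only if it is adequately expressed, rescues its own knockdown, and still fails where the untagged second protein succeeds.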